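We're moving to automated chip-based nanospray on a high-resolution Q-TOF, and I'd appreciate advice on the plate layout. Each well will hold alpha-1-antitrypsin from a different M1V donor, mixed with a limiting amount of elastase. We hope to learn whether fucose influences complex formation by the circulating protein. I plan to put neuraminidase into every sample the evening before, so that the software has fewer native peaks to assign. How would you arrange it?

Give every donor an undigested well too. Neuraminidase leaves fucose on M1V but wipes out the monofucosylated form's higher elastase complex-to-free ratio, so expect an all-digested plate to miss the effect on your platform as well.

Match the buffer and substoichiometric elastase dose across each pair of wells. Have the software compute complex/free intensity for glycoforms differing by just one fucose, then divide fucosylated by non-fucosylated. Include independent repeats. If undigested peaks won't resolve, make claims only about digested protein. Wherever paired wells differ beyond scatter, use the undigested value for circulating protein.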